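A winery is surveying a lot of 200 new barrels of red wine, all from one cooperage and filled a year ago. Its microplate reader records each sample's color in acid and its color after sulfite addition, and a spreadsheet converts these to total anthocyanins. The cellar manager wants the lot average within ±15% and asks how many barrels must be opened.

The spreadsheet computes A = T − kR, total color minus scaled sulfite-resistant color. As pigment polymerizes, A shrinks but inherits variation from both readings. Its between-barrel coefficient of variation, CV = 100 × SD(T − kR)/mean(A), can reach 30–50%, about ten times that of color intensity.

The 95% margin is t × CV/√n, so n = (t × CV/15)², with n − 1 degrees of freedom. A CV of 40% requires about 30 barrels.

Before opening that many, try chromatography or the pH-differential assay on shared samples. Limited evidence suggests CVs of 3–10%, although the gap remains unexplained.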